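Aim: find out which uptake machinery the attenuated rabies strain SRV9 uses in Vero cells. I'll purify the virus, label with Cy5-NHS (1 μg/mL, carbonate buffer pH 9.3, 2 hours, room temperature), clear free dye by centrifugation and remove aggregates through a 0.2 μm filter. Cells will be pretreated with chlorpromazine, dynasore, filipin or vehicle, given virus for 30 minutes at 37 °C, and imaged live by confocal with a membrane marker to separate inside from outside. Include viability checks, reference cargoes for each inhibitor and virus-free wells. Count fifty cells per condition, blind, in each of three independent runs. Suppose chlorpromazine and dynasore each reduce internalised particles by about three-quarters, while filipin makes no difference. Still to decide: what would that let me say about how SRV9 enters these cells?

Let's start with what the labelling assumes. NHS chemistry was developed for proteins that have accessible amines and tolerate mild alkali, and here we have an enveloped virion. Its glycoprotein supplies the lysines, and its fusion change is triggered by acid, so pH 9.3 won't trip it. We could lose some infectivity over two hours, but to mislead us the treatment would have to redirect most particles to another pathway. That is unlikely with so little dye, and titres before and after labelling would reveal major damage.

Next, a 0.2 μm filter assumes that what we want is smaller than its pores. Rabies is a bullet of roughly 75 by 180 nm, so we may lose some yield, but single virions are narrow enough to pass. We would need the filtrate to be dominated by fragments or labelled debris to change the reading, which is unlikely from a well-purified stock.

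Then we have the drugs. Chlorpromazine and dynasore both have side effects, but they act differently and agree, and our viability checks and reference cargoes address general poisoning. Provided filipin blocks its own cargo, its lack of effect on virus is informative too.

So we can say that SRV9 particles enter Vero cells mainly by clathrin-mediated, dynamin-dependent endocytosis, with no detectable need for the filipin-sensitive caveolar or raft route over 30 minutes. The remaining quarter could simply reflect incomplete inhibition, so it doesn't establish a second pathway. Our claim concerns particle uptake, and extending it to productive infection would need an infection readout.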